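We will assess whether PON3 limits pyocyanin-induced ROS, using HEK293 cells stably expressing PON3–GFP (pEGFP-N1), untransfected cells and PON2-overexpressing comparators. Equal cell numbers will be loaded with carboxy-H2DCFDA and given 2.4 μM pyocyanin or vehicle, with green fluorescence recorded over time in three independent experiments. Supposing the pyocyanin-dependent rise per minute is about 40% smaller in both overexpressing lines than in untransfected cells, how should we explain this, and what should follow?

Your GFP tag shares the probe's green channel, but it adds an essentially constant baseline, which drops out of a vehicle-subtracted slope provided the detector is unsaturated and you don't divide by starting fluorescence. GFP is also unlikely to scavenge enough oxidant to remove 40% of the response.

The probe needs ester cleavage, and paraoxonases have some esterase activity, so loading could differ between lines. However, cells already have abundant esterases, and extra intracellular cleavage should, if anything, increase the signal. You would need roughly 40% less available probe in both lines, which is possible but less likely.

Pyocyanin can also oxidise the reduced probe directly, so some of the rise may not be ROS. Every line receives the same dose, though, and a shared contribution would dilute a real difference. It could create one only if the lines differed substantially in pyocyanin uptake or reduction.

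The likeliest explanation is therefore that PON3, like PON2, limits pyocyanin-induced oxidative stress, although 40% describes probe oxidation and is not an exact reduction in ROS. Next, confirm it with an independent readout, such as 2-hydroxyethidium by HPLC, including a GFP-only stable line matched for selection. Then test whether PON3 knockdown increases the response in cells that normally express it.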